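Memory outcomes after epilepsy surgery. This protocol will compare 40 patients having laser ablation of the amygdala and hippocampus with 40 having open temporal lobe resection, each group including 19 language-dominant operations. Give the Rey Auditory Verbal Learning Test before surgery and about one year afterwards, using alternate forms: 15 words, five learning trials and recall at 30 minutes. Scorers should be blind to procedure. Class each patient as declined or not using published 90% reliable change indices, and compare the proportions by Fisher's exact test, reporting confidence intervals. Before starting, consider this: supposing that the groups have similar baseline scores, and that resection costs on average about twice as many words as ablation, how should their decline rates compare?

A reliable change index counts a loss only when it exceeds ordinary retest variation, so the further a group's scores shift downwards, the more patients cross the line. Resection should therefore have the higher decline rate, though not necessarily double.

A strict cut-off misses small losses, and low scorers have little room to fall. However, both groups share the threshold, similar baselines and the same number of dominant operations, so this should lower both rates without reversing their order. With 40 per group, a real difference such as 30% versus 15% could still miss significance, so interpret the comparison through its confidence interval.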